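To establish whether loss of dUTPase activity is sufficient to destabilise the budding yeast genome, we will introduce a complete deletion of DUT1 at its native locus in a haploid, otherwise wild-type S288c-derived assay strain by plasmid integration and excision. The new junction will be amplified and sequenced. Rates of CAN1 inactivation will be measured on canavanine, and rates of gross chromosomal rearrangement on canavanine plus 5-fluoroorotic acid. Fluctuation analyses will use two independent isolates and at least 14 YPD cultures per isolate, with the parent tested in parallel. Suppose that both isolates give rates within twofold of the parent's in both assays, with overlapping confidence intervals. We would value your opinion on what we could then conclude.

Let's start with what the plates report. They count resistant descendants of whatever cells survived construction, so we need to know whether those cells could lack dUTPase. DUT1 is essential in budding yeast. Its product removes dUTP and supplies dUMP for thymidylate synthesis, and without it, heavy uracil incorporation and repeated excision repair are lethal. An otherwise wild-type haploid with a complete deletion should not grow into our YPD cultures.

So what would we recover? Integration leaves an intact gene alongside the deletion allele, and excision should yield viable cells only when a functional copy remains. Most will simply revert to wild type. Those with the new junction could retain plasmid sequence, a local duplication or an extra chromosome II carrying DUT1. Sequencing the junction shows that the deletion allele is present, but says nothing about whether the intact gene is absent. With a retained copy, we would expect just these parental rates, and two isolates could agree because both passed through the same selection.

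We might instead wonder whether suppressors elsewhere are hiding a mutator effect. They would have to bypass an essential enzyme and restore both rates to normal, in two independent isolates. Even blocking uracil excision would leave a mutator phenotype of its own. Keeping DUT1 is a much easier explanation.

We therefore could not conclude that dUTPase loss leaves the genome stable, because our isolates almost certainly still make the enzyme. We should check with PCR inside the coding sequence and a copy-number measurement. Sporulating a heterozygous deletion diploid should give two viable spores per tetrad, neither carrying the deletion. To answer the original question, we should use a viable partial-loss allele such as dut1-1, or controlled depletion, confirm reduced activity, and repeat both assays with a complemented control.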